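How can a liver-damaging oligonucleotide look nearly harmless to cultured liver cancer cells? Glucose probably lets them survive mitochondrial injury by making energy another way. Feed them galactose, which forces them to rely on mitochondria, and the toxicity becomes clear.

Similarly, a hormone that inhibits certain potassium channels seems inert in resting smooth muscle, where the channels barely open and the hormone's own calcium rise opposes inhibition. Holding calcium high exposes the effect. Both default assays omit the circumstance in which the effect counts.

**Exercise**

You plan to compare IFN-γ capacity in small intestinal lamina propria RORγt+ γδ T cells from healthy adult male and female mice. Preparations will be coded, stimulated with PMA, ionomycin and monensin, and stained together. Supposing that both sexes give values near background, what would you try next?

**Solution**

The negative would come from isolated cells in just one setting, where responses that need a supporting signal go unseen. Cytokine-free medium corresponds to the glucose culture or resting muscle, so both sexes would seem incapable and any difference would be lost.

The analogies cannot identify the signal. Empirically, IL-23 outperforms the usual inducer IL-12, which elicits fewer IL-17/IFN-γ double producers, probably because these cells remain tuned to IL-23.

Incubate with IL-23 (40 ng/mL) for 3 hours, and only then add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin. After another 3.5 hours, stain both cytokines. Subtract monensin-only background and compare single and double producers between the sexes.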